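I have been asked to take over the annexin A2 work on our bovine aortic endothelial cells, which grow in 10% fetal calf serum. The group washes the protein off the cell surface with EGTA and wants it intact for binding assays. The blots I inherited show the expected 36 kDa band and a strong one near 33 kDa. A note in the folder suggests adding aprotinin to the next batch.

Aprotinin would deal with plasmin, but I doubt that is enough. Serum can carry a chymotrypsin-like activity that clips the N-terminus too, probably about five residues from plasmin's site. Both products run near 33 kDa, so I could block one enzyme and see much the same band.

I need 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin together in the medium from the start of the incubation, which can last up to 24 hours. To collect newly displayed protein, I will first strip the cells for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution.

The evidence is qualitative and comes from one endothelial line, so my bovine cells need their own check. I will compare neither inhibitor, each alone and both, in stripped and unstripped wells. I will probe the eluates with a C-terminal antibody, beside lysate of stripped cells as my full-length marker. If a fragment merely shifts or sharpens, another protease is probably still working. I will scale up once almost nothing runs below 36 kDa.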